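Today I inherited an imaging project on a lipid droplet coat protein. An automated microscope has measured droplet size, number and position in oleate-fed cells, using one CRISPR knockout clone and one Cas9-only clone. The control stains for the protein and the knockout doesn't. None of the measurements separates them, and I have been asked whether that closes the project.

Staining only tells me that some protein is there. Selection could have yielded a control with so little that its droplets already resemble a knockout's, and imaging more wells wouldn't help. I can't say how likely that is, so I'll feed the parental line and several control clones oleate together and blot them against diluted parental lysate. Then I'll image the parent and the clones that match it beside the knockout. Until that is done, my report will say that these clones look alike and a role at normal abundance remains open.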